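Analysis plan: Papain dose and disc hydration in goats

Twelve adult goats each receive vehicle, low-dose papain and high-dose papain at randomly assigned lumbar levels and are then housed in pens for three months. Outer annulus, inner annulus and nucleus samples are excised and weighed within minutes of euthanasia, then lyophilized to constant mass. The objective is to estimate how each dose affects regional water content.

Vehicle discs will serve as the reference. A day 0 group is needed in organ culture, where control outer annulus can absorb medium and make treated tissue seem dehydrated. That finding varies across laboratories and should be checked in any culture follow-up. These discs remain in the goats until sampling, so culture swelling cannot occur.

We will calculate water (%) as 100 × (wet − dry)/wet and estimate each dose minus vehicle by region, with goat as a random effect. Multiplicity-adjusted confidence intervals entirely below zero will indicate reduced hydration.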